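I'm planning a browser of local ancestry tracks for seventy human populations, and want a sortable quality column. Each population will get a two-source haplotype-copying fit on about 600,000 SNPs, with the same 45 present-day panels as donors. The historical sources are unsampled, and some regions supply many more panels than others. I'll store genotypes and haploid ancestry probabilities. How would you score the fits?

Best answer: Your score has to describe a distinction drawn through go-betweens. Such a distinction depends on how differently the go-betweens relate to each side, and can be faint even when the sides are very unlike.

In your thinly covered regions, every panel may be about equidistant from the two sources. The tempting score, Fst between inferred sources, could then send users straight to unreliable tracks. Donor mismatch is probably why that number can be essentially unrelated to expected accuracy in real populations.

Show expected accuracy together with the panel contrast Rst, which is a better guide than source Fst, although still a rough one. From probabilities X at G positions, expected accuracy is approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

For Rst, give each segment to its likeliest source, a or b, leaving fits unscored if almost nothing goes to the minor one. Estimate Weir–Cockerham Fst (F) to every panel p with site-specific sample counts, summing numerators and denominators across sites before dividing. Then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels.

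Display Rst as a rank, since it has no pass mark, and recalculate it whenever the panels change. Put a caution on the lowest-ranked tracks even when their expected accuracy looks good, because poor panels are where that estimate tends to be most inflated.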